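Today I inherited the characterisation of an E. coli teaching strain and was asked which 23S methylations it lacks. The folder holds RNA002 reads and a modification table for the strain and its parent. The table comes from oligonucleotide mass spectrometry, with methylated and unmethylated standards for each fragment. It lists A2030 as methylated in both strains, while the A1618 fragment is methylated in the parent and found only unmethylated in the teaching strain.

Ordinarily I would read an absent mark as a loss, which can mislead when the evidence is a missing nanopore call. With RNA002 and ELIGOS, wild type normally shows A2030 but not A1618, although labs' results are mixed and anyone using those calls should check their own parent.

This table, however, comes from mass spectrometry that detects both forms of the A1618 fragment. Basecalling errors play no part in it. I will report that A1618 methylation is lost, within the assay's detection limit, and that A2030 methylation is retained.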